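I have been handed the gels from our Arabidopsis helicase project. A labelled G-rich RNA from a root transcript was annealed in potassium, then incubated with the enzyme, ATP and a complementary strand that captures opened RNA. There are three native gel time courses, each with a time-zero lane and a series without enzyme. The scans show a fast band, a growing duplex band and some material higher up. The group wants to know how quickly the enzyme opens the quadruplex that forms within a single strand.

My first thought is to fit the duplex, but that upper material could be an intermolecular quadruplex. It would give the same duplex when opened, and could supply all the product while the intramolecular form stays folded. Subtracting the control would not reveal that.

I need band assignments first, so I will run folded RNA alone, a duplex marker and RNA annealed in lithium. An intermolecular band should appear without protein and weaken in lithium.

Then I will measure intramolecular quadruplex (M), duplex (D) and intermolecular quadruplex (H) in every lane. Dividing each by the lane total, including any other RNA, gives m, d and h. Plotting all three will show which fold feeds the duplex.

The quantity the group needs is U(t) = 1 − m(t)/m(0). If m reproducibly falls further with enzyme than without, I will fit m(t) = c + A·exp(−kt) and report the apparent rate k with m(0). If it stays flat, I will report no detectable intramolecular unfolding and check the enzyme on a two-tetrad quadruplex. Openings that reverse before capture will remain invisible.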